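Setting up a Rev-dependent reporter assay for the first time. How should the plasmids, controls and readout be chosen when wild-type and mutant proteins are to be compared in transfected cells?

Use a reporter carrying luciferase and the matching Rev response element within an intron, so that expression requires export of unspliced RNA.

1. Put all Rev variants in one backbone with the same small tag.
2. For 293T cells in 24-well plates, start with 100 ng reporter, 10 ng Rev-independent control luciferase and 1 to 100 ng Rev plasmid, made up to 500 ng with empty vector. Compare mutants at a dose below wild-type saturation.
3. Include no Rev, an export-signal mutant and a reporter lacking the response element.
4. Read triplicates at 24 to 48 hours on three separate days, reporting normalized, background-subtracted activity relative to wild type.

Check expression by western blot, since unstable mutants also look inactive, and confirm key results by measuring cytoplasmic unspliced RNA.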